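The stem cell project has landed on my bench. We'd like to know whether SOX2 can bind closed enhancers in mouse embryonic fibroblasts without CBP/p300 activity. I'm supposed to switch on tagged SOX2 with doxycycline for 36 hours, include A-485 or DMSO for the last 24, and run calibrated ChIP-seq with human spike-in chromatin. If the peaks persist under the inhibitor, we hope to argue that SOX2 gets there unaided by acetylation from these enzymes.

Most people would pour the same doxycycline medium on every dish and trust the calibration to handle the rest. But calibration won't correct for one arm containing more SOX2, and I can't count on an inhibited coactivator to push expression down. Twenty-four hours of A-485 actually lifts inducible Gal4DBD-CTT a little in human 4D6 thymic epithelial cells. Whether SOX2 in fibroblasts follows suit is an open question, as is whether extra protein would prop up the peaks. Still, persistent peaks are exactly what our argument would rest on, so I need the protein levels.

My first experiment will be the full 36-hour course at a common dose, three times over, harvested for quantitative blots. I'll measure the tag in nuclei and in whole cells lysed in SDS, so that I don't mistake relocation for accumulation. H3K27ac in the same samples will show whether the inhibitor worked.

If SOX2 is level, I'll keep the common dose. If it isn't, I'll vary doxycycline in the A-485 dishes, choose the dose that reproduces the DMSO amount, and use that for ChIP.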